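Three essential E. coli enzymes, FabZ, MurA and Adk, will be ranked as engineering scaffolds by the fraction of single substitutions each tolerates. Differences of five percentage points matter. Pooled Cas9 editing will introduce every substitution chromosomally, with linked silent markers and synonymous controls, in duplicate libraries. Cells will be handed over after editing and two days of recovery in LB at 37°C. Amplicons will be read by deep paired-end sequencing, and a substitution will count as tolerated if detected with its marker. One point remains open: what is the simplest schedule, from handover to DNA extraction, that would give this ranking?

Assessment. The score is detection of a marked sequence, so the schedule must ensure that such sequences come only from cells able to multiply. Two days of recovery might seem sufficient, but an undiluted LB culture spends most of that time in stationary phase. A cell given a lethal substitution can also divide a few times on inherited enzyme before stopping. Its chromosome remains amplifiable, and deep sequencing could count it as tolerated.

That error would be harmless to the ranking if it affected all three genes equally, which is unlikely. Losing MurA blocks peptidoglycan synthesis and tends to lyse growing cells, releasing DNA that is largely discarded with the supernatant. Losing Adk stalls nucleotide and energy metabolism, probably leaving intact cells that pellet with the survivors. FabZ loss disrupts membrane synthesis, with its own timing of arrest and leakage. Immediate extraction could therefore rank the enzymes partly by how their mutants die, plausibly by more than five points. Duplicates would reproduce this bias, and synonymous controls would not reveal it. Washing or DNase would miss DNA inside intact cells, so dilution by growth is needed.

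Leftover donor DNA also carries both substitution and marker, but a primer outside the homology arms excludes it. Sequencing errors are a smaller concern, since a false call needs the linked marker too. Outgrowth could lose rare viable variants, although transferring about a billion cells leaves ample coverage of several thousand substitutions. Very slow growers will fade, an acceptable cost when choosing scaffolds under a common schedule.

At handover, each library should be diluted 1 mL into 100 mL of fresh LB, grown to saturation at 37°C, and passaged identically twice more, with DNA extracted once from the final pellet. This gives about twenty generations and a millionfold dilution of nondividing genomes, very likely enough to put them below detection. The one precaution is to confirm that amplification is specific to the chromosome.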